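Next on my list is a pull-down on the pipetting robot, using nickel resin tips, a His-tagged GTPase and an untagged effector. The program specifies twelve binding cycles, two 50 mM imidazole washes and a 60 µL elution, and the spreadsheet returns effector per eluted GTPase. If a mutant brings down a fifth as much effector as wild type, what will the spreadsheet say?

Both terms have to survive the same selection, and losses shared by top and bottom disappear from a fraction. It's how an overdiluted brain stain keeps its percentage of spots at synapses while missing many synapses altogether.

I'll get 20% only if GTPase recovery is equal. With cobalt beads, a bound partner can keep more tagged bait through stringent washes, and these tips might behave similarly. Should wild type retain twice the GTPase, I'd read 40% and underrate the defect.

I'll add GTPase-only tips and effector-only tips at every dose, keeping input and cycles fixed. The spreadsheet should compare background-subtracted effector directly and list eluted GTPase separately. I'll restore the division only if repeated runs show that effector makes no difference to GTPase recovery.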